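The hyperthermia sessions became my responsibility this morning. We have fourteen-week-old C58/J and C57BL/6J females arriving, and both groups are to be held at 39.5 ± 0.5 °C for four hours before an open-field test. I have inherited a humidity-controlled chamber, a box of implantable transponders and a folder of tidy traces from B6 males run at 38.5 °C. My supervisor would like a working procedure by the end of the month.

My main job is to find a separate chamber temperature for each strain, approaching it from the cool side. The folder cannot tell me what C58/J needs. Males of that strain hold 39.5 °C with the chamber at just 33.5 °C, and they climb past 40 °C at the B6 setting. Trimming one degree would cover little of a five-degree difference. Nor will baselines help, since C58/J actually rests cooler.

Those figures come from one laboratory and apply to younger males, so both sets of females need checking. This is my order of work.

1. I will agree the increments and stopping rules with our veterinarian.
2. I will implant transponders at least three days ahead and choose two or three pilot mice per strain.
3. I will start C58/J at 33.5 °C, with humidity near 30%. In a separate run, I will also bring the B6 females up from below their expected setting.
4. I will record temperatures every five minutes until stable, then at least every twenty.
5. I will raise the chamber by 0.5–1 °C only after a plateau below target, and lower it when the hottest female approaches 40 °C. Any mouse that reaches 40.5 °C or looks distressed comes out to be cooled.
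6. I will inject 0.5 ml of saline at zero, two and four hours, doing the same for unheated controls.
7. I will finish with twenty minutes each at 32 °C, 28 °C, 23 °C and room temperature to avoid rebound hypothermia.
8. I will accept a setting only when all individual traces stay in range, since an average can hide one overheated animal.
9. I will delay the open field until temperatures return to baseline and the brief spell of grooming ends.

My write-up will list both settings and specify that the readings are subcutaneous, because the core may differ and the brain can run warmer.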